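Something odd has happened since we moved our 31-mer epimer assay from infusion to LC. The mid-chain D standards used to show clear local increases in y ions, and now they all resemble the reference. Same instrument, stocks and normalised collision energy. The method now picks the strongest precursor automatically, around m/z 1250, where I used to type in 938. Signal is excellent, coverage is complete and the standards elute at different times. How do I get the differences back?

Go back to 938. For a peptide of about 3.75 kDa, that is the 4+ ion, while 1250 is the 3+. The 3+ can give complete coverage yet lose the cleavage preferences that reveal a D residue. The reason is unclear, so choose the charge by how well it distinguishes your standards.

Replace automatic selection with targeted MS2 of the 4+ across the elution window, with dynamic exclusion off. Set the charge to 4, since it affects the energy applied. Run one standard and the reference, averaging scans across each peak, and look for the local increase to return in the normalised doubly charged y ions.

If the 4+ is weak, inject more or try 0.1% m-nitrobenzyl alcohol, and replace any TFA with formic acid. If the differences remain small, try five NCE units either side, then infuse the standard in your old solvent to check whether the LC conditions are responsible.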